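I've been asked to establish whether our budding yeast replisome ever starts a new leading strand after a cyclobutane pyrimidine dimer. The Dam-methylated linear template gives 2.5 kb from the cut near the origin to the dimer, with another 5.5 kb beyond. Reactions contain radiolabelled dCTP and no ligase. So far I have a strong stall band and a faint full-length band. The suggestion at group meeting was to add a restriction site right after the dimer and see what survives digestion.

Survival alone would mislead me, because lagging-strand daughters can withstand cutting 20 nt downstream. Restart gaps can exceed 85 nt, so I have room for three different sites at 20, 55 and 85 nt. I'll add the enzymes cumulatively, alongside DpnI, and run native then denaturing gels. I'll keep the narrowest window that clears Okazaki fragments but preserves the 2.5 kb stalled strand and the restart strand just under 5.5 kb. That also tests the spacing, whose support is only qualitative. A distant diagnostic cut proves nothing, as contaminants are duplex there too.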